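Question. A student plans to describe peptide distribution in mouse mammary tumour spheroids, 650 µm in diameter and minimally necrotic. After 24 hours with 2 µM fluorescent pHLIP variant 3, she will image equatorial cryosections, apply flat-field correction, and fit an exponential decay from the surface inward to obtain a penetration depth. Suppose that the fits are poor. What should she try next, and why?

Model answer. Uneven illumination is a common reason for poor fits, but the flat-field correction already deals with it.

The model assumes that distance from the source alone sets the signal, although the probe's binding varies with local conditions and continues for many hours. If a remote region holds on to a probe better than a nearby one does, accumulation can reverse the gradient that transport would produce. No falling curve can describe such a profile.

In this experiment the remote region is the centre, which may be acidic enough to drive pHLIP into membranes. A forced fit could yield a meaningless penetration depth. Fitting only the outer 100 µm could look convincing while wrongly implying that nothing reaches the middle.

In large colorectal spheroids, this treatment produces a moderately bright nonspecific rim, a trough at about 50-100 µm and a much brighter core. Retention of inserted peptide probably outweighs restricted penetration. The evidence comes from one line, so the same shape in mammary spheroids is a hypothesis.

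She should set the fit aside and plot background-subtracted intensity all the way to the centre in 20 µm bins. She should also treat parallel spheroids with K-pHLIP, which lacks acid-driven insertion. If the hypothesis holds, both peptides should label the rim, and only pHLIP should climb beyond the trough. She should then report the boundaries and intensities of the three zones.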